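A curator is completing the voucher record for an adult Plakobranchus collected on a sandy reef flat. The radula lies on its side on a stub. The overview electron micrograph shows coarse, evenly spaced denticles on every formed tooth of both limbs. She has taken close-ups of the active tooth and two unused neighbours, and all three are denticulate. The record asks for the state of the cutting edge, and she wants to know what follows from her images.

Enter "denticulate" from the close-ups already taken. To see why, start with how a score arises: a few teeth stand in for the whole row. That substitution fails when fine denticles occur on some teeth and are missing from others, as can happen in Elysia, where close-ups throughout both limbs are needed. An error here would thus require teeth that differ from those sampled. Her overview already resolves coarse, regular denticles throughout. It follows that any choice of teeth gives the same answer, and the usual sample is sufficient.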